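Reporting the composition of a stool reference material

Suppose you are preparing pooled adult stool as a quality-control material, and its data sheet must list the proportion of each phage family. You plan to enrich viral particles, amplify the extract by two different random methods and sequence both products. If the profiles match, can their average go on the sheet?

A match doesn't establish the true proportions. Single-primer amplification (SISPA) and multiple displacement amplification can both return roughly 90% Microviridae reads from enriched stool. Paired evidence covers very few donors and labs disagree, so test your pool.

Keep some extract unamplified. Using short-amplicon qPCR at several sites per genome, measure the ratio of a resident Microviridae phage to a dsDNA phage before and after each amplification. If it holds steady, look to enrichment or the donors to explain any dominance. If either method raises it, put only unamplified measurements on the sheet.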